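It looks like proof that phosphorylation is needed: change a bacterial kinase's tail tyrosines to phenylalanine, and polysaccharide production drops. But inactivating the kinase raises production. The substitution probably also breaks a contact holding subunits together.

Or shuffle a simulated neural network's learned connections. Performance crashes, apparently proving the wiring essential, but you've probably also unsettled its activity by leaving some neurons short of inhibition. Each test breaks two things and counts one.

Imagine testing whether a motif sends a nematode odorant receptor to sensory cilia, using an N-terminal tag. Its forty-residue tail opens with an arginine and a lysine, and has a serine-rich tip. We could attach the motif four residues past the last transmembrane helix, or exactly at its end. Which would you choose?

Ask what else each cut takes, because an accidental loss will be counted against the motif. Those basic residues, like the subunit contact or the inhibition, probably provide stability, here by anchoring the helix. Lose them and the receptor might never leave the endoplasmic reticulum, however good its motif.

Choose the four-residue stub. Flush-cut mouse rhodopsin needs both its basic residue and its motif back for partial export. That's only one receptor, so check yours: make the stub and the flush cut, each with and without the motif. If only stub plus motif reaches cilia, suspect the junction, and try a neutral stub to separate charge from spacing.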